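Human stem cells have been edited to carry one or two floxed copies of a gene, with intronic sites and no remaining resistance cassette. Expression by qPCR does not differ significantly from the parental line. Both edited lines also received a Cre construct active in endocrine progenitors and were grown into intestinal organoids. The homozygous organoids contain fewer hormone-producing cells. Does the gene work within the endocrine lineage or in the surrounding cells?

Build each mean cell count from its causes. Call the heterozygous baseline B, the loss from introducing Cre into that background C, the loss from editing the second copy H, and the additional loss from deleting both copies L. On an additive scale:

- The fl/+ count is B.
- The Cre;fl/+ count is B − C.
- The fl/fl count is B − H.
- The Cre;fl/fl count is B − C − H − L.

The existing cultures differ by H + L, and H arises from a change in every cell. It cannot be assumed to be zero, since introns can control RNA processing and amplifiable RNA may yield almost no protein.

Grow all four genotypes to the same stage and calculate:

L = (Cre;fl/+ − Cre;fl/fl) − (fl/+ − fl/fl).

Then examine adjacent sections for RNA and protein while progenitors are still present, using an antibody that ignores paralogs. RNA without protein in Cre-free homozygotes implicates the editing itself.

A clearly positive L supports a role in the recombined lineage, with any H reported alongside it. If H explains everything, these cultures cannot reveal which cells need the gene.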